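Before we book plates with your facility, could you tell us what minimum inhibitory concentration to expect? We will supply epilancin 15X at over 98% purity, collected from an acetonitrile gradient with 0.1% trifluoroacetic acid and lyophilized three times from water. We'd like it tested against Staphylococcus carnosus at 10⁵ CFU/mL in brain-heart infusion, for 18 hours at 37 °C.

Our forecast depends on your use of repeated drying to clear a volatile additive. That works for the portion that is free in solution. The portion that has formed a salt with the product stays behind, since its charge is needed for balance and nothing has been supplied to replace it. The sample can then behave differently from other equally pure preparations.

Your peptide's basic groups will still hold trifluoroacetate, amounting to roughly 30% of the peptide's own mass. Expect a value markedly above the usual 0.16 µM, even after correcting for that weight. The ion makes epilancin 15X look less potent at levels with no direct effect on growth. We can't give you a factor or a mechanism, as neither is established.

For a figure that does the peptide justice, replace your three rounds from water with at least three from 2 mM HCl. This turns trifluoroacetate into its volatile acid and leaves chloride in its place. Freeze in liquid nitrogen and lyophilize overnight each time, then dissolve in sterile water and measure the concentration. With that stock, expect about 0.16 µM, give or take one twofold dilution.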